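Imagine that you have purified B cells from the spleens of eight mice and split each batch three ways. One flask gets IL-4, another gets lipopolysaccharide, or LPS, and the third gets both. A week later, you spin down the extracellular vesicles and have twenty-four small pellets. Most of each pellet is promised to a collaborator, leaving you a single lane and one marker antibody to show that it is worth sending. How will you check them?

The flask with only IL-4 is the one an experienced eye goes to, because it decides your antibody. Vesicles from that flask should show CD9, but you cannot count on seeing CD81 or CD63. With LPS, CD9 and CD81 are strong and CD63 is weak. With both stimuli, all three are strong. So although B cells display CD81, choosing it could cost you eight sound pellets. Use CD9 for all twenty-four.

Put about 10 µg in each lane, without reducing agent, and confirm loading by Ponceau. Include cell lysate, and include unused medium taken through the same spins, since serum may supply CD9. Slice the membrane around 50 kDa so that you can probe the top for calnexin, which flags debris. Send a pellet if its CD9 clearly beats the medium and calnexin appears only in the lysate.

Bear in mind that the evidence is narrow and qualitative. An unseen marker may just be scarce, and the strong CD63 may partly reflect a CD63 reporter in the mice behind this pattern. Try your antibody on each condition beforehand.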